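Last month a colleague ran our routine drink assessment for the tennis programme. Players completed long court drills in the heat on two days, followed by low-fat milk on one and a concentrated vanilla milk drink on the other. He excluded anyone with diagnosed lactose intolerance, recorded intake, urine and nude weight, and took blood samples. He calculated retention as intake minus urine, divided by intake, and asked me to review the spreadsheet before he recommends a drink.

Water that never appears in urine has not necessarily been absorbed. It may remain in the gut or leave in stool. After hard exercise, concentrated milk drinks can be malabsorbed by players with no diagnosed intolerance, so his formula tends to favour the vanilla drink. Any lead could disappear or reverse once stool is counted.

For now, he should label his values as upper limits, ask players about bowel movements after each session, and report how much unrecorded loss would close the gap. As a guide, a 500 g loose stool removes roughly 400 ml of water.

For the repeat, I recommend the following, with the first item mattering most.

1. Weigh all stools under both conditions, keep them apart from urine, and describe their consistency.

2. Express intake as water by taking solids off each drink's mass and adding water from snacks and other fluids. List the lactose content and carbohydrate dose per kilogram.

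3. Restrict fermentable carbohydrate for a day beforehand. Track gut complaints and breath hydrogen from baseline, at 30-minute intervals, for four hours or longer. A climb of more than 10–20 ppm points to malabsorption, sometimes silent, without showing how much water was lost. Both can peak late, so enquire about subsequent diarrhoea.

4. Obtain retained water by deducting urine, sweat, respiratory losses and stool water from water intake. For stool water, multiply stool mass by a fraction found through drying, or by values spanning 0.75 to 0.90.

5. Pair each player's sessions, scoring stool as zero where none was passed. Present every pair, since a few upset bowels can dominate a mean.

6. Cross-check against plasma volume, plasma osmolality and nude weight change, bearing in mind that weight includes gut contents.

If the preferred drink varies with the fraction, he should say the question remains open. The research is too thin to assume that stronger drinks hydrate worse. Should water intake be matched and both stool losses and malabsorption prove negligible, his original calculation would be reasonable.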